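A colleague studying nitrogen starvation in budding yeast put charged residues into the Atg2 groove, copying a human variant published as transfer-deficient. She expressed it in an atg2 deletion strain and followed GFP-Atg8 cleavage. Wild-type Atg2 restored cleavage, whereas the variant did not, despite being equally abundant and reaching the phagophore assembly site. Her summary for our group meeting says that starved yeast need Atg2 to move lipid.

First find out whether this exact yeast variant can still hold two membranes together. Atg2 is a tether as well as a lipid conduit, and losing either activity could stop cleavage. Arriving at the assembly site does not show that it captures a second membrane. Some transfer-deficient human ATG2A mutants reportedly tether poorly, though that evidence is brief, unquantified and in vitro, so the yeast protein needs its own test.

She should purify both versions and measure how many fluorescent liposomes each recruits to bead-bound membranes. A concentration series matters because saturating protein can hide a defect, and a sample without protein gives the background. She should then compare transfer using matched lipids, vesicle sizes and partners. Low transfer alone would settle nothing, since weak tethering also lowers it.

Normal capture with lost transfer would support her summary. If capture is reduced or goes unmeasured, she should report that the residues serve a function beyond targeting, consistent with a need for transfer, although defective tethering cannot be excluded.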